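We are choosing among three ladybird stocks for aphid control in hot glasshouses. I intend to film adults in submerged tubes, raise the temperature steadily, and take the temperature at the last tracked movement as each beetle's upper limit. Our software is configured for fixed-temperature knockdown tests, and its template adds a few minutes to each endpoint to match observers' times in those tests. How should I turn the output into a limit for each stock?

Keeping those added minutes could push already high limits higher. In houseflies in submerged vials, tracking reads earlier than observers under constant heat but higher on ramps with the same noise threshold. The reason is unknown, as is whether ladybirds follow suit.

Remove the adjustment, then score some ramp videos from all three stocks by eye. Test whether tracked minus manual values differ from zero and among stocks. Use the tracked limits if they agree. Report any uniform offset and rank stocks only within the ramp assay. If the offset differs among stocks, choose using manual scores.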